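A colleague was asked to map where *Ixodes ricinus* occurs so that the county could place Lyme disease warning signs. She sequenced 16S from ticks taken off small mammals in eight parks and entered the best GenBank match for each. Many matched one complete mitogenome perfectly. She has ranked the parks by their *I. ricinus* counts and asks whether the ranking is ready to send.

The ranking depends heavily on that one record's name. A complete mitogenome can be mislabelled, so perfect matches could be counting another small-mammal tick as the vector. Cut out the amplified region and build a bootstrapped tree with your reads and several independently identified vouchers of each plausible species. Fill any gaps in 16S coverage, since missing species produce no rival hits. If the record falls outside verified *I. ricinus*, set it aside, reassign the ticks with support from morphology and COI, and recount before ranking the parks.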